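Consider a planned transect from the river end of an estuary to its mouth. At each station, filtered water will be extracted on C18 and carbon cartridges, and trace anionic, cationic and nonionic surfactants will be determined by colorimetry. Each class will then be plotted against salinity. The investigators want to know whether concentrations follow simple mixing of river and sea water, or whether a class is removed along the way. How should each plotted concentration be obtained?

Start with a water volume V. For a given class, the C18 eluate contains an amount m₁ and the carbon eluate an amount m₂. The recovered concentration is (m₁ + m₂)/V.

The addition could be done by mixing the liquids or by summing their measurements. These routes are equivalent only if drying and assaying a mixture gives the sum of what its parts would give. In at least one estuary's water, that condition fails. Eluates mixed before drying read lower for all three classes, and cationics sometimes fall below detection.

Write the mixed result as f times the summed result. Nothing guarantees that f equals one on this transect, or stays constant along it. A smaller f at the middle stations would bend a straight mixing line downward and imitate removal. Since f is unknown, the addition must follow the measurements.

1. Pass volume V through C18, collect it, and pass it through carbon.
2. Elute the cartridges into different vials. Use 8 mL of acetonitrile each, a volume suited to standards but not yet confirmed with this sequence in seawater.
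3. Dry them separately and redissolve them in volumes v₁ and v₂, each about 4 mL of water.
4. Assay both for anionics (1.1 mL), cationics (1.1 mL) and nonionics (1.5 mL), obtaining concentrations c₁ and c₂ for each class.
5. Treat procedural blanks identically to obtain b₁ and b₂, because each extract brings its own background.

The concentration for each class is then

C = [(c₁ − b₁)v₁ + (c₂ − b₂)v₂]/V.

This removes f from the calculation, but leaves the interference inside each extract. Where anionics occur, cationic C is a lower bound, so a cationic dip alone cannot demonstrate removal.

Plot C against salinity for each class, mark those cationic points as minima, and compare the plots with the straight line joining the river and sea values.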